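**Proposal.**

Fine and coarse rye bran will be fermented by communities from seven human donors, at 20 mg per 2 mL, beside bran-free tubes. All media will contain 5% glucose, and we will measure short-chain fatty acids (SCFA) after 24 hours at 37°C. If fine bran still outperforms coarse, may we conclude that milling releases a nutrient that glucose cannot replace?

**Review.** The design sets a complex object against nothing, then attributes the outcome to something inside it. Such comparisons also capture whatever any similar object would do. Cell biologists meet this with lipid-protein nanodisks: unloaded disks can expand mouse blood progenitor cultures, by an unknown route, so a buffer control overstates the benefit of the protein they carry. Your proposed nutrient is the payload and the bran flake is the disk. You could end up hunting a compound that does not exist.

One might expect abundant sugar to swamp any physical effect, but it need not. After 24 hours in 5% glucose, plain glass beads can leave SCFA modestly higher, with fine beads above coarse and coarse above none. That is your anticipated ordering, with no nutrient released. The evidence across laboratories is inconsistent, so please test it here.

Add beads matching both bran sizes, at several masses up to 500 mg, using the same glucose medium and donors. Wash them and monitor pH, because glass can leach alkali. Argue for nutrient release only if bran's size effect clearly exceeds that of beads with comparable surface area.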